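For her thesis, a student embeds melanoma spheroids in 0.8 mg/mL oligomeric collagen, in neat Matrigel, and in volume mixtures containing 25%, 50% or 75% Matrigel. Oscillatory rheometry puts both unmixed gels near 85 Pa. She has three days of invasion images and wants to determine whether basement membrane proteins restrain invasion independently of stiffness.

**1. Most people would start by comparing invasion directly, since the starting gels match. What does that miss?**

The mixtures need not match. Collagen drops to 0.6, 0.4 and 0.2 mg/mL, and its modulus drops more steeply still. The Matrigel is diluted too, and it may hinder fibril connections. Together these losses can exceed anything gained by filling pores.

**2. Which gels are likely to differ, and how can she tell?**

The 25% mixture should stay near 85 Pa, whereas the 50% and 75% mixtures should be softer than either ingredient. This pattern has not been widely tested, so she should set triplicates of each on the rheometer, using one Matrigel lot, for 30 minutes at 37 °C. She then compares storage moduli at 1 Hz and 1% strain.

**3. What if those mixtures are softer?**

Their invasion data cannot separate ligands from stiffness or connectivity. She should remake them from concentrated collagen, keeping 0.8 mg/mL in each, and repeat the rheometry, because added Matrigel might then stiffen them.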